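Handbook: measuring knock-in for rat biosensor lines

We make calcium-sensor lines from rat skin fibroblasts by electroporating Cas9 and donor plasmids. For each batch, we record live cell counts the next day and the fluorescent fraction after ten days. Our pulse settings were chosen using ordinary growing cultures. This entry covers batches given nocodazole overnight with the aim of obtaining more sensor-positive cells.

These counts come from cells that survive pulsing, and overnight nocodazole can make ordinary settings lethal.

1. Arrest for 15 hours, because longer exposure costs survival.
2. Try 75%, 85% and 100% of normal voltage, keeping whichever leaves the most live transfected cells, because tolerance needs rechecking.
3. Also pulse untreated cells normally with 70 µg/ml nocodazole in the cuvette, since this can raise apparent knock-in about fourfold, whereas pretreatment barely helps.
4. Include matched DMSO controls and sequence both junctions, because this guidance rests on one mouse reporter line and reports conflict.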